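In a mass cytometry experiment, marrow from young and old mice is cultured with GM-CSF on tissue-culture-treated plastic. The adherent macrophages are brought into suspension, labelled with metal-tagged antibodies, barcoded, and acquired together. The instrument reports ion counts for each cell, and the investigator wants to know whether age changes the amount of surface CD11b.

Counts reflect epitopes that survive detachment. Write signal as S = k × N × f, where k is detection sensitivity, N is original abundance, and f is the surviving fraction. The old-to-young signal ratio therefore equals the true ratio multiplied by f(old)/f(young). Prolonged, warm Accutase lowers f for CD11b, and identical handling need not make the fractions cancel. We must therefore keep both near one: digest for ten minutes at room temperature, gently scrape whatever remains, and pool everything. The evidence is limited and fluorescence-based, so verify each age group against EDTA-harvested dishes.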